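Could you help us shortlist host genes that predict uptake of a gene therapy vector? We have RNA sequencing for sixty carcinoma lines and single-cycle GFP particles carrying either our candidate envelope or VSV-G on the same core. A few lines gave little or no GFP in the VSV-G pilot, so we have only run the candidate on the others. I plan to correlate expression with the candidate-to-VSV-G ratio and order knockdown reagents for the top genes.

A VSV-G reading combines two things: how well VSV-G enters that line and how well the line supports the core. Your excluded lines may be blocked only at the first and still admit your candidate efficiently. Among the rest, a tenfold VSV-G entry deficit raises your ratio tenfold, so your shortlist could fill with genes that track resistance to VSV-G. Rebuild the scores before ordering anything.

1. Restore all sixty lines. Add a second broadly active envelope that uses a different receptor, and run all three validated stocks on equal cell numbers.
2. Derive each line's detection threshold from replicate wells of dose-matched envelope-free particles.
3. Reread negatives at about 72 hours. Repeat saturated wells with tenfold less stock, diluting again if necessary.
4. Include every line where any envelope, even the candidate alone, reproducibly passes threshold. The core functions there, so failures with other stocks suggest entry blocks. Verify lone positives with a blocking antibody or, if the receptor is known, a knockdown.
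5. List lines negative for all three as unresolved and leave them out of the correlation. Failure of more unrelated envelopes makes a later block likelier, but only an independent entry assay can locate it.
6. Convert positive fractions to m = −ln(1 − p), then compute T = (m − m_background)/v, where v is stock volume. Score each stock as log10(T_line/T_reference) against one fixed susceptible line.
7. Relate expression to the candidate's scores, treating nondetections as upper bounds. Analyse both controls separately, since genes associated with all three may affect the core.

The evidence for this approach comes from a few resistant lines and replicating VSV, with entry blocks inferred, and the score is an untested convention. Check that your rankings hold at a second dose. They describe delivery by these particles and cannot show that the envelope's parent virus would replicate.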